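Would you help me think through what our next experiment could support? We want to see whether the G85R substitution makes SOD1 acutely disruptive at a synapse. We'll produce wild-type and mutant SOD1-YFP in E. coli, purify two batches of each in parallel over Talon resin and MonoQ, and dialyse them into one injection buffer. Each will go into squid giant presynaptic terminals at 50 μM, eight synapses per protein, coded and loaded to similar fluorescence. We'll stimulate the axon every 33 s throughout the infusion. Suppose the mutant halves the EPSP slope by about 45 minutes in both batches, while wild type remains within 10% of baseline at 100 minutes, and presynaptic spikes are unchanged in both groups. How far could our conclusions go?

From the terminal's perspective, the experiment involves isolation, impalement, a slowly rising protein load and a spike every 33 seconds. Injury or depletion could weaken it, but that stimulation rate leaves ample time for vesicle recycling. Wild-type terminals undergo the same handling and remain within 10% of baseline for more than twice as long as the mutant takes to halve transmission. Rundown is therefore far too small to explain the result, and unchanged spikes argue against a loss of excitability.

The terminal also receives a bulky YFP with every SOD1 subunit. For the tag alone to be responsible, it would have to halve transmission in one group while doing almost nothing at a similar fluorescent load in the other. The wild-type fusion effectively excludes that. YFP could still influence the mutant's folding or solubility, which limits extrapolation to untagged protein without undermining the comparison.

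The protein, meanwhile, passes through bacteria, two columns, dialysis and a wait in the pipette. G85R is less stable and binds metals less well, so it may arrive less metallated or partly oligomerized. Those would be consequences of the substitution, although their proportions may differ from those in a human neuron. A bacterial contaminant would have to follow the mutant selectively through both columns, in both batches, at an active concentration. That is possible for a bound chaperone, but it is a much less likely cause than the mutant itself.

The result would support the conclusion that G85R makes recombinant SOD1-YFP acutely inhibit transmission when introduced presynaptically, most plausibly by reducing transmitter release downstream of the action potential. It would not distinguish calcium entry from vesicle supply or fusion, identify the active protein species, or establish the same mechanism in ALS. The 50 μM is also the pipette concentration, with the terminal's exposure being lower. Presynaptic calcium measurements and recovery after stimulus trains would be useful next steps.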